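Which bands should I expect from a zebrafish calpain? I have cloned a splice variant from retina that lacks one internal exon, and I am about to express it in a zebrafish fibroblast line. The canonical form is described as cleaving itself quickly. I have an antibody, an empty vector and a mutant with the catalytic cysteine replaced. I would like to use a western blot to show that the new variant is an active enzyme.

Be ready for either an intact mutant or two nearly identical lanes. Replacing the catalytic cysteine stops the enzyme from cutting, but fibroblast proteases may still cut it. The missing exon may also change how fast it cleaves itself, so the canonical form is an uncertain guide. Human calpain-3 is a useful warning. Its muscle isoform autolyzes rapidly, yet in melanoma cells the variant hMp84 and its active-site mutant both give substantial full-length protein and similar fragments, while essentially only the wild type is harmful. That picture is qualitative, and the role of other proteases is inferred, so your variant needs its own test.

1. Look for evidence obtained with an inactive mutant of your exact isoform in your cell type. Without it, treat the label "autolytic" as an assumption.

2. Sketch both outcomes. If self-cleavage dominates, the mutant accumulates largely intact. If other enzymes dominate, both lanes have comparable full-length bands and matching fragments.

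3. Transfect vector, wild type and mutant side by side and harvest at the same times. Blot floating and attached cells separately, since protein can seem to disappear when the cells expressing it detach.

4. For each lane, divide the fragment signal by the sum of fragment and full-length signals. Bands missing from the mutant depend on your construct's activity. If the fraction stays the same, suspect other proteases. If it falls partway, both routes probably contribute.

5. Put a duplicate sample straight into denaturing buffer, which will reveal whether the fragments in your usual lysate form during extraction.

6. Measure cleavage of a substrate with all three constructs, and base your claim of activity on that comparison. Smaller bands in the wild-type lane cannot establish activity by themselves, and matching bands in the mutant do not mean that your mutagenesis failed.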